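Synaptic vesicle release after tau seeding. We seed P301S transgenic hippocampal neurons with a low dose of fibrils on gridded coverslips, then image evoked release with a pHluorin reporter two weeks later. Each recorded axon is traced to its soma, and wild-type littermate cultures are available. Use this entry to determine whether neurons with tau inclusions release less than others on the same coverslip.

Do not assume that cells negative after detergent extraction are healthy. Extraction can erase widespread, seed-induced AT8 staining, and if half the controls are equally impaired, the measured effect halves. Support for this pattern is slim and other labs' results vary, so verify staining and release here.

1. **Pilot seeded and unseeded P301S cultures.** Fix in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and a neuronal marker. This decides how cells can be classified.
2. **Check that enough negative cells remain.** If not, reduce the dose or incubation. Failing that, use unseeded cultures as the reference, which leaves cell autonomy unresolved.
3. **Record both genotypes, seeded and unseeded.** This separates transgene and fibril effects.
4. **Let the pilot choose the stain.** If AT8 distinguished the cultures, leave recorded coverslips unextracted and extract sisters to confirm insoluble aggregates. Otherwise, score inclusions blind by MC1, pFTAA or extraction and skip steps 6 and 7, because diffuse AT8 is not reporting seeding.
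5. **Image every condition identically.** Use a sensitive exposure for faint somata and neurites, and a lower one to avoid saturating inclusions.
6. **Define baseline from identically processed, unseeded P301S neurons.** Start at their 95th to 99th percentiles for somatic intensity, neuritic intensity and puncta density. These cutoffs are not validated.
7. **Assign three classes, blind to release to prevent bias.** Dense somatic aggregates mean inclusion-bearing. Diffuse or punctate signal above baseline without inclusions means early pathology. Apparently unaffected requires baseline signal in the soma and every traceable process, including the recorded axon.
8. **Compare classes within coverslips.** Vary the thresholds and, if the pilot succeeded, also plot release against continuous AT8 burden, so that no single cutoff drives the answer.
9. **Always test negative neighbours against unseeded P301S neurons.** This shows whether they are fair controls. Reduced release could reflect either undetected pathology or network effects.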